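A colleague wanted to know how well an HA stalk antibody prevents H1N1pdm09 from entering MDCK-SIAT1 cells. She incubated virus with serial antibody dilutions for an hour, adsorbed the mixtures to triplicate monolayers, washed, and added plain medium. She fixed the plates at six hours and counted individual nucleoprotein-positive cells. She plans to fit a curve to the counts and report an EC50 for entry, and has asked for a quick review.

Her plan is sound. Washing away a stalk antibody can understate its potency when the readout is multicellular foci, because antibody in the overlay would otherwise restrict the spread needed to form them. She counted individual cells at six hours, within a single cycle, so spread contributes nothing to her signal. Preincubation put the antibody where it was needed for the question she asked. She should calculate 100 × (1 − treated positive cells / untreated positive cells), fit it against log concentration, and report the entry EC50 as intended.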